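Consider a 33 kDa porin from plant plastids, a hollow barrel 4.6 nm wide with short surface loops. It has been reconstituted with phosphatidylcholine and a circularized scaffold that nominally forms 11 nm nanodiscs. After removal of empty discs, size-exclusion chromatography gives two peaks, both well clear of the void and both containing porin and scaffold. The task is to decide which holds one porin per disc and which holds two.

Giving two porins to the earlier peak assumes that added protein enlarges the particle. A circularized belt, however, caps the perimeter. A second porin takes the place of lipid, and the resulting disc can be more compact and elute later. Work through five steps.

1. Check the fit. Subtract about 2 nm from the disc diameter to obtain a 9 nm bilayer. Two porins span 9.2 nm. When the copies match or exceed the bilayer diameter, expect an oval, lipid-poor disc.

2. Estimate the remaining lipids as N = 2(A − nP)/a. Here A is the area inside the belt (64 nm²), n is the copy number, P is the footprint including the pore (17 nm²), and a is about 0.6 nm² per lipid. One porin leaves roughly 155 lipids. Two leave roughly 100, or fewer once deformation reduces A. The second porin thus adds 33 kDa while displacing nearly 40 kDa.

3. Make a provisional assignment. Because the extra copy removes much of the lipid and adds little outside the membrane, give two copies to the later peak. Do not borrow a copy number from a co-eluting preparation with another scaffold, since two-copy discs can run alongside one-copy discs with a smaller belt.

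4. Keep the peaks separate and count barrels in cryo-EM class averages of each. Cross-check by calibrated gel densitometry, taking n as twice the molar ratio of porin to scaffold. Total particle masses may be too similar to help.

5. Inspect any reference preparation for diameter, lipid density and protein conformation. Tight discs can shrink below their nominal size and may alter the protein.

Direct counting matters because evidence for the reversal is narrow, and the lipid explanation is inferred from structures and geometry. The usual order may hold for large soluble domains, roomy or expandable discs, and aggregates.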